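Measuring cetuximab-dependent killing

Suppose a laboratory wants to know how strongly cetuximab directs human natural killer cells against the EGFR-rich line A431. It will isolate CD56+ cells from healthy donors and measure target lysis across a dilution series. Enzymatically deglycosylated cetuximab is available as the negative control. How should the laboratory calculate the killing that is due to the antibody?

Subtract the lysis in wells containing effectors and targets without antibody, separately for each donor:

Antibody-dependent lysis = lysis with antibody − lysis without antibody.

The deglycosylated control is a tempting zero, but any killing it triggers would be deducted from the parent's activity. A deglycosylated trastuzumab preparation can trigger primary CD56+ cells to kill HER2-rich targets, reaching roughly 40% of the parent's maximum near 1 µg/ml, with natural killing counted in both. Whether weak Fc-receptor contacts or residual glycosylated antibody are responsible is unsettled. The effect is not established for cetuximab, so treat it as something to check.

Titrate both cetuximab preparations up to the highest working dose, using A431 cells and about three donors. Include no-antibody wells and antibody-treated targets without effectors. If the deglycosylated lot gives effector-dependent lysis above baseline beyond replicate scatter, report it as active and validate another control, such as F(ab')2 fragments. Accept the lot as a negative control only over doses where it matches baseline in every donor while intact cetuximab kills.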